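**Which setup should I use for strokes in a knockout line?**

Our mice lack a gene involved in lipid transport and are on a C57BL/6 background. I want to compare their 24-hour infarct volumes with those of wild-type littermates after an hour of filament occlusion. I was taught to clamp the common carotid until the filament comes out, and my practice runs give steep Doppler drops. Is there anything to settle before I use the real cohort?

**Best answer:** Clamping the common carotid is the standard way to deepen ischemia, but it can also cut off the posterior cerebral artery. On your background, around half the animals have no basilar connection to that vessel. They risk additional hippocampal and thalamic infarction, with lesions about twice the size. A chance imbalance in that anatomy could pass for a gene effect, and your Doppler traces would still look excellent.

Make three changes together in both genotypes. First, insert through the external carotid stump and leave the common and internal carotids flowing. Second, tie the pterygopalatine artery for the duration of occlusion, or collateral blood will weaken the insult. Third, use a coating only 1.5 mm long, because longer ones can plug the posterior artery's origin. Look for a flow reduction above 80%, and undo the tie after withdrawal.

Not every group finds the same benefit, and your knockout could have different vessels. Try a few animals of each genotype, examine the back of each brain for infarcts, and size the main experiment from your own variability.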